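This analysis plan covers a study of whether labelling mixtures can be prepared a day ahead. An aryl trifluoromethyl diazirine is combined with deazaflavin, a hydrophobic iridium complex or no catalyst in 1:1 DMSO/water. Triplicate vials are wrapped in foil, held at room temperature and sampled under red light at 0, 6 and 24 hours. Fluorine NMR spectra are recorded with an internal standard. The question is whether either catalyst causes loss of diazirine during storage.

All three groups will be compared directly in the shared solvent. A DMSO-rich medium biases such comparisons when deazaflavin is illuminated, because the excited catalyst produces dimethyl sulfone and breaks down more quickly. These vials are stored in foil and handled under red light, which deazaflavin does not absorb. That reaction is therefore not driven, and no separate buffer group is required.

For every spectrum, R will be the diazirine integral divided by the standard integral. The percentage remaining will be 100 × R/R₀, where R₀ belongs to the same vial at time zero.

The primary outcome will be the difference in percentage remaining at 24 hours between each catalyst group and the catalyst-free group, reported with a 95% confidence interval. The vial will be the unit of replication, and the 6-hour values will describe the course of any loss.

A catalyst will be considered acceptable for advance mixing if its interval excludes an extra loss greater than five percentage points. Conclusions will apply only to diazirine stability during dark storage.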